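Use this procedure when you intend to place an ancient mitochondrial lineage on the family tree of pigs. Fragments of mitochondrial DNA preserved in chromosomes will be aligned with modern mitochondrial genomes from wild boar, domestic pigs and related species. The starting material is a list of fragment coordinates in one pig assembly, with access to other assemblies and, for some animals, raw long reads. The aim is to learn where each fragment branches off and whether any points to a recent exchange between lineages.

Settle each fragment's sequence before building the tree. Certain mitochondrial insertions in pigs differ from the mitochondrial genome by about 10% in most assemblies but only about 2% in some. Such a copy looks about five times younger, and would be drawn toward modern pig mitochondria in a tree, where it could be mistaken for recent exchange.

1. Retrieve each locus from many assemblies using its nuclear flanks. The flanks establish that you are comparing the same insertion. Include different pipelines where possible, and go beyond two or three assemblies, because outliers can agree with one another.

2. Align all copies to a single mitochondrial genome and tabulate identity. A common reference makes the values comparable. Where they agree, as they do for most shared pig insertions, use the sequence as usual.

3. Flag copies that are several percentage points higher than the rest, and loci found in too few assemblies to compare. The leading explanation for high copies, still unconfirmed, is that assembly or error correction substitutes true mitochondrial sequence.

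4. For each flagged copy, collect that animal's raw long reads running from unique flanks into the insertion, and build their consensus. Reads lying wholly inside the fragment could come from mitochondria, so they cannot settle the question.

5. Compare the consensus with the assembly. If it is more diverged, your first option is to try it in place of the assembled copy. If it matches, keep the sequence as real. Even then, do not infer the insertion's time of origin from that outlier alone, because all copies have the same age.

6. Where suitable reads are missing, prefer the lower-identity version shared by many assemblies, since it has the broadest support. Mark a lone copy as unverified so that readers know what its branch rests on.

7. Build the tree from the resulting sequences, and base any claim of recent exchange on loci that passed these checks.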